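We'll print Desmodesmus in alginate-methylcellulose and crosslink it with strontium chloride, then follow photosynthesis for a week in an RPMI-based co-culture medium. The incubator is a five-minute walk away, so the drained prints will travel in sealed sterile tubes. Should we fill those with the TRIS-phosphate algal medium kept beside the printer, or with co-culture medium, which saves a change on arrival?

Contamination is the usual concern on such a trip, but sealed sterile tubes cover that either way.

Your choice also sets which liquid follows the processing bath. Cells fresh from fabrication may fare differently in the same final medium depending on how they reached it, with the difference emerging only days later. Filling the tubes with the RPMI mixture could therefore cost you the algae, and make Desmodesmus seem unfit for co-culture.

Its relative Scenedesmus can die slowly after going directly from strontium to an RPMI blend. Five minutes in TRIS-phosphate prevents this, whereas a fleeting wash does little. With no mechanism known, that gives grounds for caution but no guarantee for your alga.

Take the algal medium. Submerge the prints as soon as they are drained, and let a full five minutes pass before changing over. The first time, carry some each way and leave others in algal medium, then compare yields on days one, four and seven.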